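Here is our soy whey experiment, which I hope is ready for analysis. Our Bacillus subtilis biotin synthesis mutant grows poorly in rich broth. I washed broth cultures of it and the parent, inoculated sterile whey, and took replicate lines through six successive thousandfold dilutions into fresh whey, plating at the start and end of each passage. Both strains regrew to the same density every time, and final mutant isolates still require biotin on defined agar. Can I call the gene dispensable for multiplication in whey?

Yes, you can. Normal growth of a vitamin mutant can mislead when an assay covers only a few doublings, because cofactor brought from the preculture may support all of them. Your lines, however, regrew after six thousandfold dilutions. Each represents about ten doublings, making roughly sixty altogether. Any biotin from the original broth became negligible early in the series, so a special depleted preculture would add nothing to this conclusion.

Go ahead with the ordinary analysis. Calculate log2(final count/initial count) for each passage and add the values within each line. Plot cumulative doublings by passage, then report the difference between strains with a confidence interval, treating independent lines as the replicates. Mention that the final isolates still required biotin, since that argues against reversion or takeover by the parent.

State that the gene is dispensable for sustained multiplication in soy whey under your transfer conditions. Endpoint counts do not establish identical growth rates. Supply from the whey is a plausible explanation, and you can measure its biotin content if you want to pursue that.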